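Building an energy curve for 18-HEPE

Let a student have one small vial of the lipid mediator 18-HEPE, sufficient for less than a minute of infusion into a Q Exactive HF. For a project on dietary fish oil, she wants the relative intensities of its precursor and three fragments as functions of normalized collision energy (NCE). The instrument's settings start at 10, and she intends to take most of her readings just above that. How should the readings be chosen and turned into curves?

Each scan records ion intensities that depend on both spray strength and fragmentation. Spray strength multiplies all ions together, so extracting each within 5 ppm and dividing by the scan's summed intensity leaves a proportion, I(E), at energy E.

A second energy reveals more of the curve's rise or fall only if I changes. For lipid mediators on the Q Exactive HF, I is often almost constant below about NCE 18. Readings on such a plateau estimate one value repeatedly and count as a single energy.

A unit-step sweep from 10 to 60 would expose this, but needs about two minutes. She should therefore take about 15 scans each at 10, 14, 18, 20 and 24. If the lowest three differ beyond scatter, they carry information and stay. If all five coincide, she must seek the edge higher up.

For an edge at 18, the schedule to try first is 10, 18, 20, 22, 24, 27, 32 and 40, although it is not proven to equal a full sweep. A fragment still rising at 40 calls for points toward 60.

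An intensity that rises and falls asymmetrically can be described by

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

with scale s, shift δ, position μ and width σ. Four parameters require more than four energies, with the plateau counted once. The logarithm requires positive E+δ, and σ must also be positive, so the least-squares search is bounded. Because it can settle in a local minimum, she should start from a grid of values and keep the result with the lowest Akaike information criterion.

Nothing in this formula enforces a plateau, so she should plot residuals against E. If the low end is missed, she can try omitting the plateau points and see whether residuals above the edge improve. Her final description should use the measured proportions within the plateau and the fitted function only above it.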